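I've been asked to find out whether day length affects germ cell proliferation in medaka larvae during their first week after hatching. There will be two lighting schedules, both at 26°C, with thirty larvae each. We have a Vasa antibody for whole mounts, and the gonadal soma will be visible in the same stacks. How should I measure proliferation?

I would ordinarily put EdU in the water. But then I'd be seeing division only in cells that also take up and use the tracer, and an additional demand like that can turn true positives into blanks. I remember that cultured reporter cells can miss aggregation seeds in diseased brain, possibly because the aggregates must also grow faster than the cells divide.

If my germ cells incorporated little tracer, I'd underestimate division under both schedules and might decide that light doesn't matter. In zebrafish at 8–13 dpf, EdU immersion can miss multiplying germ cells altogether while most adjacent somatic cells label. Poor incorporation is only a proposed cause, and other labs' results vary. For medaka, it is just a suspicion to test, but labelled soma won't test it.

I'll first count germ cells every two days to find an interval of growth. Within it, I'll give some larvae 200 µM EdU for 24 hours, and stain others for phospho-histone H3, which doesn't depend on uptake. I'll use tyramide amplification and score nucleus-wide signal in Vasa-positive cells. That can mark about half of zebrafish germ cells at 10 dpf, though medaka may differ. If counts rise and EdU stays blank, I'll drop it, and use the histone index provided that it tracks the growth.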